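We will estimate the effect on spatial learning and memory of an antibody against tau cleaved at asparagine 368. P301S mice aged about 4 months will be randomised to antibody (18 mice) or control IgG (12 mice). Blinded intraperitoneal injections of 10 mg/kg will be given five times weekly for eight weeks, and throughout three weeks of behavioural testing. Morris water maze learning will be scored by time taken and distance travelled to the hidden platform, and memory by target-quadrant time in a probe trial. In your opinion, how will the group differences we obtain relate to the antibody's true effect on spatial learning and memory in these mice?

The water maze infers learning from how efficiently a mouse reaches a hidden platform. Escape time depends on both route and speed, which matters because P301S mice develop motor impairment that treatment might delay. However, swimming faster along the same route leaves distance unchanged, and probe quadrant preference depends little on speed in mice that swim adequately. Both are already measured, so a purely motor benefit would be recognisable.

With randomisation, blinding and matched IgG injections, the differences in distance and quadrant time should fairly estimate the antibody's true effect under this regimen, within sampling error. The unequal groups introduce no bias, although 18 versus 12 mice will leave small effects uncertain.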